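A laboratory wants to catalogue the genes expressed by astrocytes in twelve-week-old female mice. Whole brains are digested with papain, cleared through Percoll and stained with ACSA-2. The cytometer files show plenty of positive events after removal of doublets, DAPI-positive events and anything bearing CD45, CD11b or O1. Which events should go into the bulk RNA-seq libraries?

Begin with what a library measures. For any gene, the RNA collected is the sum over all sorted events, whether or not they are cells.

Dissociation destroys most adult neurons but need not destroy their RNA. A fragment lacking a nucleus can pass every exclusion listed, as can an endothelial cell. Attached astrocyte membrane might make either stain dimly, although that mechanism is unproven.

Now divide positive events into ACSA-2-high (H) and ACSA-2-intermediate (I) classes. If N counts events and m is the mean number of copies per event, then:

Collected copies = N_H × m_H + N_I × m_I.

For both neuronal and endothelial genes, m_H is very small while m_I is appreciable. The remedy is therefore to bring N_I to zero. Gate the two classes separately, use their differing forward and side scatter to refine the border, and collect only H, accepting the possible loss of dim astrocytes.

No general value exists for the second term. Gauge it by qPCR for Snap25 and Pecam1 in H, H plus I, and unsorted material, raising the border if H remains poorly depleted of either.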